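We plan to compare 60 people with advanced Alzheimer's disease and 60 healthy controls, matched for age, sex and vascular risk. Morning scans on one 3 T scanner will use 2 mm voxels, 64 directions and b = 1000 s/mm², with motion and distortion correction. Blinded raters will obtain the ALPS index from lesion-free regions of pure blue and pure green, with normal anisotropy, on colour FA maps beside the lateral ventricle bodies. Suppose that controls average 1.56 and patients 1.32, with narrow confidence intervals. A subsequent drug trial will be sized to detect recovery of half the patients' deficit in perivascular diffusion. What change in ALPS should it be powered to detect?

The observed deficit is 1.56 − 1.32 = 0.24, and half is 0.12. That is the trial's target only if the whole deficit arises from perivascular diffusion.

ALPS divides left–right diffusivity in projection and association fibres by diffusivity along the other axis perpendicular to each tract. It therefore registers any radial asymmetry in the voxel's water, whatever the compartment. Matching, fixed scan time, corrections and blinding deal reasonably with demographic, circadian and technical differences, and lesion-free regions exclude overt damage. Pure colour, however, only establishes the direction of the principal eigenvector, and normal anisotropy does not require the two smaller eigenvalues to be equal. Minor crossing fibres, fanning and undulation can all raise left–right diffusivity in such regions. Their degeneration in advanced disease would lower ALPS, as would a general rise in radial diffusivity.

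A rough estimate shows whether perivascular water could supply the difference. With a denominator near 0.45 × 10⁻³ mm²/s, a change of 0.24 requires about 0.11 × 10⁻³ mm²/s in the numerator. Suppose perivascular spaces contribute 1–2% of the signal, an assumed but plausible figure for normal-appearing white matter. At b = 1000 s/mm², taking that water from immobile to completely dephased along the vessels changes the measured signal by only about 2–4%, allowing for attenuation of the surrounding tissue. This corresponds to 0.02–0.04 × 10⁻³ mm²/s, or roughly 0.04–0.09 in ALPS. Even this extreme falls well short of 0.24, and half of it falls short of 0.12. Narrow confidence intervals establish the group difference without identifying its source.

Much of the deficit is therefore likely to be structural, and a trial powered for 0.12 runs a serious risk of missing a drug that works exactly as intended. These data cannot supply the required ALPS change, which may be a few hundredths or less. The trial should be sized only after the perivascular component has been measured with a more specific method.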